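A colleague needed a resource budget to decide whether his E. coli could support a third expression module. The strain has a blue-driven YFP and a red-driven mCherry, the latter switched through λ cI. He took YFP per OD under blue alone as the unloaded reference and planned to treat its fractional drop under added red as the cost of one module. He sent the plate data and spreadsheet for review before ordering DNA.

An inverter makes the most repressor when its output is off, so his reference is the high-cI condition. cI can depress YFP without any designed target, and relieving that suppression with red could mask mCherry's cost or make it look negative.

He should label each condition by cI level and, at fixed blue, divide background-corrected YFP/OD with red by that without. Above one suggests suppression, while near one could mean cancellation. Before budgeting, he should check whether the dependence disappears without the inverter, remembering that this control does not match burden. Evidence is thin, so he cannot borrow a correction factor.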